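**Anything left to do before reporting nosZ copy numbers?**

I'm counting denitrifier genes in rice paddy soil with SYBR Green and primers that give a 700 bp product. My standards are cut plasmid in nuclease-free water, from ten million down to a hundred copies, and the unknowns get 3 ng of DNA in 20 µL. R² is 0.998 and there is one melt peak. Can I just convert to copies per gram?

**Best answer:** Not yet. At that length, standards containing hardly any DNA can lag behind DNA-rich unknowns, overstating your copies severalfold despite an excellent R². Repeat the plate with and without 0.05 ng/µL final salmon sperm DNA throughout the master mix, confirming that blanks stay negative. Feed unsubtracted fluorescence to LinRegPCR, which corrects baselines and fits each curve's exponential phase. From the log10 slope, percent efficiency is 100 × (10^slope − 1). Trust the counts once standards and unknowns match. The fix has had limited testing, and some mixes don't respond.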